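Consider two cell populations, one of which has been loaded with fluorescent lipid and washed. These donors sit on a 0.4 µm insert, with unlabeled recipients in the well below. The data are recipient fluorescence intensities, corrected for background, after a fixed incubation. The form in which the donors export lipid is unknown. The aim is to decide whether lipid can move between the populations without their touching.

Most people would first read zero signal as proof that contact is required. However, signal is roughly S + pL, where S and L are delivery by small and large carriers, and p is the fraction of large carriers crossing. When S and p approach zero, signal vanishes however great L is.

Removing the membrane makes p equal one. Therefore, also give recipients fresh, unfiltered donor-conditioned medium, cleared of cells at 300 × g for five minutes. Uptake there alone shows contact-independent transfer and suggests large carriers, an inference to check by isolating and imaging them.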